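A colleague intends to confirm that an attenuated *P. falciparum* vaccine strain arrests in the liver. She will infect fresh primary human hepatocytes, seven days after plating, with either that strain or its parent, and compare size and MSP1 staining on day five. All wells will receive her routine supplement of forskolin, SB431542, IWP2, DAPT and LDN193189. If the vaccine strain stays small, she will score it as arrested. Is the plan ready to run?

The medium needs revising, because arrest is only convincing beside a parent that develops well. In human hepatocytes cultured for a week, her cocktail poorly supports falciparum schizont size and number, although three of its components help one at a time. Small parental schizonts could blur the very difference she wants to see.

She should grow both strains in serum-free Williams' E with B27 and only IWP2, at 0.5 µM. SB431542 or DAPT would suit a counting assay, whereas hers depends on size and maturation. Daily treatment should begin the day after plating, stop for the three-hour inoculation in 10% heat-inactivated human serum, and restart in B27 medium. Staying in conventional serum medium would forfeit the benefit.

Is this sure to work with her strains? She can rely on IWP2 as her starting medium, since its benefit holds across several strains. The cocktail's poor showing is known mainly from NF175 at day five, so its cost for her parent is less certain. That gives her no reason to keep it. She should switch to IWP2 and score arrest against the parent on the same plate.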